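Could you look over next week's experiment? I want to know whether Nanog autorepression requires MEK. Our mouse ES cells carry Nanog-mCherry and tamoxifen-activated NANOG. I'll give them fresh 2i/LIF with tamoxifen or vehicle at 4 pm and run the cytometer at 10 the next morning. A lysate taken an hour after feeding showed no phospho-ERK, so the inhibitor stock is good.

Your blot covers hour one, but your readout comes at hour eighteen. The CHIR99021 in 2i lets phospho-ERK recover from around midnight despite 1 µM PD0325901, in vehicle wells too. Repression would therefore not prove independence.

Make serum/LIF plus 1 µM PD alone your main test, allowing two passages of adaptation before comparing tamoxifen with vehicle. Expect lasting ERK suppression and loss of the autorepression that 2i retains. Not every lab sees this, so compare both media on one phospho-ERK and total ERK blot at 1, 4, 8, 12 and 18 hours.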